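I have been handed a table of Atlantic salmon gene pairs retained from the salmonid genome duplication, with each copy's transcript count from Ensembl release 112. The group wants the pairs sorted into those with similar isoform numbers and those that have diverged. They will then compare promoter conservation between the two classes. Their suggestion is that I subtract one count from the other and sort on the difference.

These counts come from an automated pipeline that builds transcript models and may keep only a limited number. In this release they appear to stop at ten. A pair scored ten and ten could therefore stand for ten and eighteen, and subtraction would put it in my "similar" class, blurring the promoter comparison.

I will first tabulate distinct transcripts for every gene in the unfiltered annotation and look for a sudden stop or a heap at the end. If I see it, ten means "at least ten". Ten against three then becomes a difference of at least seven, while ten against ten is unknown.

Any pair touching the ceiling goes into a separate table, whichever class it would have joined, and I will report what fraction each class loses. The main promoter result will cover only pairs below ten, and I cannot claim that this makes it unbiased. I will rerun it with those pairs restored and say if the conclusion moves.

A software limit is only my suspicion. Long reads from those genes would help me check it.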